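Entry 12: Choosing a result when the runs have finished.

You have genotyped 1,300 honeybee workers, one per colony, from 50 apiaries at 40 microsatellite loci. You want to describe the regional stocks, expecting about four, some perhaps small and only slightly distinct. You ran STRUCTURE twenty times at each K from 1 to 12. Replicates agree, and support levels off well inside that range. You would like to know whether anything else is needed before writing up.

Complete the normal checks and write it up.

Consistent runs can mislead when a large sample is clustered individually in BAPS. There, K is an upper limit that also shapes the initial partition, so small populations can be overlooked unless the limit is very high. A site-level score is used to expose the shortfall.

Your runs used STRUCTURE, which holds K fixed within each run. The top of your range has no influence on how the other runs start, and adding K = 500 would do nothing for the fit at K = 4.

Confirm that the likelihood and parameter traces settled during burn-in. Plot the mean estimated log probability of the data, with its spread, against K. If you also use delta K, remember that it tends to favour the broadest division. Align cluster labels across replicates, inspect the ancestry plots near the plateau, and compare them with apiary locations. Report the range, run lengths and plausible solutions, with the usual caution that sparsely sampled stocks are harder to resolve.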